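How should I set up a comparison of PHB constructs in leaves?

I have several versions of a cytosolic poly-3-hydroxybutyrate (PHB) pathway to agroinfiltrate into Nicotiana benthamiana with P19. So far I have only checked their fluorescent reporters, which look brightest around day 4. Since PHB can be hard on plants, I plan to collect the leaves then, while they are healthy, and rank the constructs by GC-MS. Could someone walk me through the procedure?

Cytosolic PHB accumulates much more slowly than reporter protein. It can be undetectable at days 3–5, just when fluorescence peaks, so your plan could make every construct look inactive. Infiltrate again on day 5 and harvest on day 13, even though the reporters may have faded.

1. On day 0, bring the pathway and P19 strains to the same OD600, either 0.5 or 1.0, and mix equally. Infiltrate mature leaves of four- to five-week-old plants and mark the patches. Allow about ten biological replicates per construct, plus pathway-free controls.
2. On day 5, re-infiltrate every patch, controls included, with its original mixture made from fresh cultures.
3. On day 13, note any damage, then weigh and freeze about 100 mg per sample.
4. Grind the tissue and wash it once in methanol and twice in ethanol, for one hour at 55°C each time.
5. Heat it at 100°C for four hours with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard.
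6. Cool, add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase.
7. Monitor m/z 189 for the PHB derivative and 203 for the internal standard, and calibrate their ratio against pure PHB.
8. Rank the constructs only if your reference exceeds both the controls and the quantification limit.

Don't discard a construct over a blank day-13 immunoblot, because polymer can be measurable when the enzymes no longer are. Differences in yield may also reflect enzyme stability as well as catalysis.

This timing is workable but may not be optimal, and it is unclear how much the second infiltration adds beyond the extra time. Keep both unless you test them, and move the harvest forward only if your own pilot finds measurable polymer sooner.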